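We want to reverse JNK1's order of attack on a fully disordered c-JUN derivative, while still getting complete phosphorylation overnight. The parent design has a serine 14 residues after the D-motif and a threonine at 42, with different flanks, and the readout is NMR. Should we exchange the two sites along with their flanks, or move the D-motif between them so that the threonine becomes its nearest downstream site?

Rearranging a protein usually raises fears about its fold, but yours has none to lose.

What matters is that moving an anchor past a target changes direction as well as distance. An enzyme docked facing one way may barely serve what lies behind it. Your serine would become an upstream site, which JNK1 modifies very slowly. You might gain the reversal and lose the complete product.

Exchange the segments. For sites roughly 13 to 43 residues downstream, spacing contributes little, and the rate belongs mainly to the acceptor and its flanks. Serine is generally faster than threonine, but flanks can override that, so moving them together should carry the faster sequence to the other position, whichever it is.

Since other groups get mixed results, verify this in both parent and swap. Identify the peaks with single alanine mutants, fit occupancy to 1 − exp(−kt), and see whether the ranking flips. Confirm that both sites approach completion, allowing about 3/k of the slower site to reach 95%.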